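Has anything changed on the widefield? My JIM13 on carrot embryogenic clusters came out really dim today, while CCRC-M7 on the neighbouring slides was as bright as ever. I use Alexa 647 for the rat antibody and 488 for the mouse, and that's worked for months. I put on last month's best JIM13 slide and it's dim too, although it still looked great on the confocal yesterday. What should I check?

It does sound as though something has changed in the widefield's far-red channel. Your old slide is dim there but was fine on the confocal, and 488 is normal, so I wouldn't alter the labeling. I'd check these in order:

- Make sure the Cy5 cube or filter set is the one in the light path and is fully seated. Someone may have swapped it or changed the turret assignment.
- Check the red excitation. With LEDs, that line can be turned down or fail on its own. At the 647 setting, you should see strong red light on a piece of paper on the stage. If the lamp was recently replaced, ask whether the new source covers far red.
- Compare exposure, gain, binning and display range with the metadata from a good image, in case the preset was overwritten.
- Look for an infrared-blocking filter or a different camera in the path, as either can cut far red while sparing green.

Use last month's slide as your test, and judge it on the camera, because Alexa 647 is barely visible by eye. If none of this helps, send whoever runs the microscope the before and after images. Meanwhile, keep today's slides cold and dark and image them on the confocal, as they are probably fine.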